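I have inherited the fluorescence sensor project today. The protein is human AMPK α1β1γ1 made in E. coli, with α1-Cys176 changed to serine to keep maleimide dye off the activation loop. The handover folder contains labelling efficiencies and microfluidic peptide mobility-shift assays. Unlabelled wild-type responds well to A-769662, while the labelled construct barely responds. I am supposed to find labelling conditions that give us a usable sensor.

Before I change the dye, I need to account for the cysteine replacement. Bacterial wild-type autophosphorylates β1-Ser108 on somewhat over half its molecules, and that phosphate stabilises the drug pocket. C176S is expected to lack it. My construct could therefore have responded poorly before it ever met maleimide, whichever instrument read the assay.

The evidence for this is slim, so I will blot wild-type and unlabelled mutant for pSer108, pThr172, total α1 and total β1, with CaMKK2-treated wild-type as a positive control. In the untreated pair, I expect equal subunits, no pThr172, and pSer108 only in wild-type. I will also try A-769662 together with AMP, which should activate a healthy unphosphorylated mutant.

Then I will treat both proteins with CaMKK2 and MgATP until both sites plateau. I want mass spectrometry to confirm the match, since the substitution could alter pThr172 antibody binding. After repurifying, I will split the mutant into labelled and mock-labelled portions and repeat the assay. Only a difference between those portions would justify changing the labelling conditions.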